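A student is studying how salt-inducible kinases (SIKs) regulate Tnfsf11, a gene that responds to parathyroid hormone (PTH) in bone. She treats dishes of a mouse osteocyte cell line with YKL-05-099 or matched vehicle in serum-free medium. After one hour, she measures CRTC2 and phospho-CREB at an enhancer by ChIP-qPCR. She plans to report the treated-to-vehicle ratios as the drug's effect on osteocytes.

1. The osteocytes are growing alone in dishes. Why does that matter?

There is no parathyroid tissue to release PTH. In a living animal, YKL-05-099 can raise this upstream hormone and produce a phospho-CREB response as large as the hormone's own. Her cultures lack that route.

2. Is her planned analysis appropriate?

Yes. She should calculate percent input for each factor, divide treated by vehicle, and summarize across independent cultures. As usual, she should inspect the underlying values, since a baseline near background inflates the ratio. She needs no hormone measurements to conclude that the drug acted on these cells. Whether it acted solely through SIKs is the ordinary question of drug selectivity.

3. What would change if she injected mice instead?

Before crediting SIKs in bone, she would follow the gene's regulating hormones from 30 minutes to 24 hours. She would also compare an unrelated inhibitor, such as SK-124, verified to recruit CRTC2 without raising PTH. Reports of the PTH rise are inconsistent, so she would test for it herself, particularly at one to three hours.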